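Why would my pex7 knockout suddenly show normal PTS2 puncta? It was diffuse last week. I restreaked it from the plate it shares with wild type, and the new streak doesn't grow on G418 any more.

You most likely picked up wild type from the shared plate. Losing G418 resistance and regaining PTS2 import together is just what that predicts, and a true kanMX deletion can't revert.

1. Go back to the frozen knockout stock and streak for single colonies on its own YPD plate with 200 µg/mL G418. Without a stock, try the original patch on G418.
2. Check a few colonies by PCR for a cassette junction and absence of PEX7, alongside wild type and the suspect streak.
3. Confirm that the reporter is diffuse again, then freeze a verified clone.

Discard the new streak and repeat anything you did with it. If you also need to select the reporter plasmid, use synthetic medium with monosodium glutamate, because ammonium sulfate weakens G418 selection.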